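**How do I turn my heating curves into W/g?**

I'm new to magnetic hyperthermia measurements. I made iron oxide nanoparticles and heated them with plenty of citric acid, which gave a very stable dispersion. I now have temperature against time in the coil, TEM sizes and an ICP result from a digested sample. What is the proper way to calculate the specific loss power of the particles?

An iron assay counts every form of iron, whereas practically all the heat comes from magnetic cores. Warm, concentrated citric acid eats into those cores, producing soluble complexes and paramagnetic fragments smaller than about 3 nm. These stay in the supernatant and often hold about half the iron. Dividing by your ICP mass could therefore make the particles look half as good as they are.

Get the mass from the fluid's magnetization instead.

1. Seal a known volume of the dispersion you actually heated in a magnetometer holder. Freeze it, say at 250 K, and record moment against field to about 5 T.
2. Subtract the diamagnetism of the water and holder. Fit a line to the high-field data and read its zero-field intercept, the spontaneous moment m₀. Don't use the topmost reading, which includes the etched iron.
3. Pick the bare-core specific magnetization σ for your post-treatment TEM size. Around 50 A·m²/kg is reasonable for 7–8 nm. Bulk values will inflate your answer, and values from coated powder need the coating mass removed.
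4. Work out c = m₀/(σ × aliquot volume). SI inputs give kg/m³, numerically the same as mg/mL.
5. Find P = sample heat capacity × dT/dt, allowing for background heating and heat loss. Your specific loss power is P/(c × heated volume), with the mass in grams.
6. Now bring in ICP to get the magnetic fraction, F = 0.70c/(total iron concentration). A low F should come with a positive high-field slope and a low-temperature upturn in field-cooled magnetization. Your particles without citrate should give F near one. If they don't, recheck σ and your calibrations.

Quote σ, F, amplitude and frequency, and carry through the uncertainty in σ, since the answer is proportional to it. Measure each batch, because F depends on preparation. This procedure won't cleanly tell dissolved iron from tiny fragments.

ICP alone is fine if F proves close to one, or if you want heating per administered iron dose. If you can't access a magnetometer, report watts per gram of total iron and call it a lower bound on the value per gram of magnetic iron.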